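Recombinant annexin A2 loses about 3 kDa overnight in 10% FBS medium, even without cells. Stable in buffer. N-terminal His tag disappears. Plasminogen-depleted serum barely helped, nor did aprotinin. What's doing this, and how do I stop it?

The likeliest culprit is chymotrypsin-like activity in the serum clipping the exposed N terminus, leaving the resistant annexin core. You could lose the S100A10 binding site and Tyr23. Plasmin cuts a few residues away, giving nearly the same band, so blocking either alone can look ineffective. Try 30 µM chymostatin plus 0.66 µM α2-antiplasmin from the start, adding chymostatin fresh because it is short-lived in water. The enzyme is unidentified and this pairing applies to endothelial cultures, so confirm it in your medium.

Check your construct too. Many His tag vectors, including pET-28a and pET-15b, carry a thrombin site, and aprotinin barely inhibits thrombin. Cleavage there removes about 2 kDa, close enough on a gel. If that site is present, add hirudin at about 2 U/mL, or remove the tag beforehand, since the annexin itself may be intact.

To tell them apart, incubate the protein overnight in cell-free medium with chymostatin, α2-antiplasmin, both, hirudin, 1 mM AEBSF, 5 mM EDTA or no inhibitor, alongside a serum-free control. Pretreat the medium for 30 minutes, and blot for both His and the annexin core. A shifted or sharper fragment suggests a second protease is still active. Protection by hirudin indicates thrombin, while AEBSF alone points to another serine protease. EDTA protection suggests a metal or calcium dependent enzyme, though it also changes annexin's calcium binding. Those AEBSF and EDTA doses are for diagnosis and will harm cultures. If nothing protects, get an intact mass or Edman sequencing of the repurified product to locate the cut.

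The most dependable fix is to leave out the serum. Rinse the cells and add the protein in serum-free medium with 0.1% purified BSA, plus defined supplements if needed. If serum is essential, use 0.5 to 1% with the inhibitor pair, since even low serum may clip it. Shorten the exposure or replenish the protein, guided by samples at 0, 1, 4 and 16 hours. Heat inactivation at 56°C for 30 minutes or another serum lot may help, but test either first. For long experiments, mutate the mapped sites and confirm that the protein still functions.

Heat each sample in SDS buffer as you collect it, so that cleavage doesn't continue while it waits.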